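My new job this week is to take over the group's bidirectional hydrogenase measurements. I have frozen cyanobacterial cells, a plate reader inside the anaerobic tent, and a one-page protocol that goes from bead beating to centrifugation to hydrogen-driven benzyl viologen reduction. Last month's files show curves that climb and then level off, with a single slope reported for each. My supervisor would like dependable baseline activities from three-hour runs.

Before trusting those slopes, I need to ask why the curves flatten. If plenty of oxidized dye remains and the reader is in range, the extract itself is suspect. Keeping air out doesn't guarantee sustained turnover, and I could be missing about half the attainable peak rate.

I'll insert two steps after the spin. First, I'll wash a 5 mL desalting column with 25 mL of anoxic buffer, apply 0.5 mL of supernatant, and collect the protein in about 2.5 mL. Second, I'll measure that protein and bring it to 0.5 mg/mL with 2.5 mM reduced glutathione. I want both because the gain from the column alone wears off during a long run. The glutathione must be made that day, as its oxidized form lowers rates.

Removal of inhibitors and reductive reactivation are plausible explanations, but neither is settled, and preparations vary. My first plate will therefore hold raw, column-only, and fully treated material from one lysate, plus a thiol-only blank. To allow for lags, I'll record early, steepest, and late slopes.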